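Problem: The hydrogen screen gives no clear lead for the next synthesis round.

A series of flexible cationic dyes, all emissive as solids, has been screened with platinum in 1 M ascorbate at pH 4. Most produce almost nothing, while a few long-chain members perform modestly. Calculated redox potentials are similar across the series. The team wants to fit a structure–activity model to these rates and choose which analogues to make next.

Postpone the model, because the rates may mainly reflect which dyes aggregated. Strong ascorbate can dissolve these compounds and switch off photocatalysis, however high the ionic strength. For each dye, add sodium iodide in the screening medium until fluorescence levels off, and verify particles by microscopy. This charge-diffuse counterion drives assembly while leaving platinum usable. Remeasure hydrogen using rapidly formed aggregates with identical thermal histories, since annealing alone can lower rates roughly tenfold. Evidence beyond one dye family is thin, so include iodide-free controls. Fit the new hydrogen rates, as brightness alone cannot predict them.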